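Sorting by size cannot tell apart things that happen to sort alike.

A reverse transcriptase can jump from its starting template to an intended second template, making a longer product. It also jumps to other copies of the first, giving products of similar length. Counting the whole gel band exaggerates the intended jump.

The protein LC3B runs faster on a gel once attached to lipid. A soluble reaction intermediate can run equally fast, inflating the apparent yield. Spinning down the membranes separates the two. In both cases, the expected band conceals another occupant.

Exercise.

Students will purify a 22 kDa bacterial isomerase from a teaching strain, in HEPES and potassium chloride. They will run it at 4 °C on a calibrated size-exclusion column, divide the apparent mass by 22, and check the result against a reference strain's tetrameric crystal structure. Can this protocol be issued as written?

Solution. The 88 kDa position is being trusted like those bands, although a compact hexamer can also elute there. Students would then undercount subunits. Unlike a side product, the hexamer could be nearly the whole sample, so there is no background to subtract.

Revise the protocol, since an integer that agrees with the crystal can still be wrong. One strain-specific cysteine can change assembly, so have students compare sequences and run reducing and non-reducing SDS-PAGE. Add native mass spectrometry at three concentrations within 0.2–40 µM, in volatile buffer, to distinguish 88 from 132 kDa. If the gel shows linked dimers, measure with and without DTT.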